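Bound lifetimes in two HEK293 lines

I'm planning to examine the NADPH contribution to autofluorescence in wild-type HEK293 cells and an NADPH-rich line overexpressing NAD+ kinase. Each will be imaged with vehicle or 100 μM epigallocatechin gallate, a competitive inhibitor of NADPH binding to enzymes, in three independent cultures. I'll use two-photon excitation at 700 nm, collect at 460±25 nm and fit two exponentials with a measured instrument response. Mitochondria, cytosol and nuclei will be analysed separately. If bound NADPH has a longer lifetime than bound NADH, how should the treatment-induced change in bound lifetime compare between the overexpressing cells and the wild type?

The bound lifetime is a weighted average of enzyme-bound NADH and longer-lived NADPH. Displacing NADPH moves it into the short, free component and pulls that average towards the NADH value.

Might the inhibitor also affect NADH? Displacing some NADH would push the average upward, weakening the fall without creating it. A general effect on NADH fluorescence would appear in both lines, so it would not readily explain a larger fall in the NADPH-rich one.

The bound lifetime should therefore shorten more in the overexpressing cells, which start higher and have more bound NADPH to lose. Wild-type cells should change less, bringing the lines closer together in each compartment where NADPH was enriched.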